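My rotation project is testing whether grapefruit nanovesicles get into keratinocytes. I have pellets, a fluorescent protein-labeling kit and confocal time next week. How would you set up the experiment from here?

I'd label the vesicles, remove free dye by size exclusion, and compare uptake against a dye-only control by confocal. Use this week to practice the cleanup, since leftover dye and labeled aggregates are the main sources of false positives.

Resuspend the pellets gently in PBS and measure protein. If they're crude, clean them up first on a size exclusion column or sucrose gradient, because juice pellets carry pectin and free protein. Get a particle count and size distribution if you can.

Assuming your kit uses an NHS ester, avoid Tris, glycine and BSA, which consume the dye. Label about 100 µg protein at pH 8.3 for an hour at room temperature in the dark, quench with Tris, and collect the early fractions from a qEV or Sepharose CL-2B column. The kit's own column won't remove labeled free protein. Choose far-red dye if available, since plant material and keratinocytes both autofluoresce in green.

Seed cells on glass-bottom dishes to reach 60 to 70% confluence. Start with 2, 10 and 25 µg/mL for four hours, then try one, four and 24 hours at the lowest clearly visible dose. Include untreated cells, unlabeled vesicles, dye alone taken through the column, and labeled vesicles treated with 1% Triton before the column. Check that last eluate on spare cells for toxicity. Also compare one hour at 4°C and 37°C, since cold permits binding but largely stops endocytosis.

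Wash three times, fix in 4% formaldehyde for 15 minutes, and stain with wheat germ agglutinin and DAPI without permeabilizing. Take z-stacks at identical settings, using side views to distinguish internal puncta from surface ones. Quantify about 50 cells per condition, eventually across three independent preparations.

Internal puncta that decline with cold and detergent, and are absent with dye alone, support uptake, though not delivery to the cytosol. Puncta that persist after Triton could be surviving vesicles or labeled aggregates, so check that eluate for particles and try gradient-purified material before calling them vesicles. If labeling is too dim, try a membrane dye such as MemGlow with the same controls.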